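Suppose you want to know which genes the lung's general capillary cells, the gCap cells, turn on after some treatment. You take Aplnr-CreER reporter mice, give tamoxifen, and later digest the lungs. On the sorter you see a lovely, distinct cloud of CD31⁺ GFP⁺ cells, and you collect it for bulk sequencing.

Write "gCap-enriched" on that tube. Under the microscope, roughly one labeled cell in twenty-five sits in an artery or vein. The tiniest vessels may go uncounted, and you haven't measured what your sorter delivered. Recover more of those cells in one group, and their genes look induced. Can Gpihbp1 reassure you? No, labeled venules make it too.

So whenever those cells could change your answer, try dropping CD157⁺ cells and keeping Kit-high ones. Trust these gates only after independent venous and arterial transcripts, such as Amigo2 and Gja5, fall.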